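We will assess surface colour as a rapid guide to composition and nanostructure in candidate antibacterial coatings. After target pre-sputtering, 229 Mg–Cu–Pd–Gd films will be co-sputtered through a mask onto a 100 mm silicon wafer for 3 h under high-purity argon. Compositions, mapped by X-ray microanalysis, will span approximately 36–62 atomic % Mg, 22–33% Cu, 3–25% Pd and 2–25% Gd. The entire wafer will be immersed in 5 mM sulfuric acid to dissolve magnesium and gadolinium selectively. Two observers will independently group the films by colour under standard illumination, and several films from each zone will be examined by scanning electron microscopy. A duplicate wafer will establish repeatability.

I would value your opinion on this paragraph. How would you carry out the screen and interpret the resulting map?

Let's follow one patch into the acid. Magnesium and gadolinium dissolve, and copper and palladium rearrange into a porous residue. Its colour depends on the remaining metals, pore structure and thickness, all of which can vary with starting composition.

Could we just be mapping oxide? Pre-sputtering and pure argon limit oxidation during growth, and the thin magnesium and gadolinium oxides formed in air dissolve at about pH 2. Copper can reoxidise afterwards, but strong tarnish colours generally need tens of nanometres, against a few expected after prompt drying. We might get a slight tint, but oxide is unlikely to set the zones.

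We should also check that the acid won't run out. Assuming roughly 20 cm² of film a micrometre thick, we need about 0.1 mmol of acid, or 20 mL. Several hundred millilitres gives ample excess.

So we can run the screen as written. We map composition first, immerse with gentle agitation for a fixed time, then rinse, dry and photograph promptly at a fixed angle beside a colour standard. We examine zone centres and boundaries by SEM, including cross-sections for thickness and repeat microanalysis for residual composition. We should expect contiguous colour zones that follow the composition gradients and correspond to different dealloyed morphologies. If those recur on the duplicate wafer, colour is a useful rapid guide to composition range and structure under this process, and we can choose representatives of each zone for separate antibacterial testing.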